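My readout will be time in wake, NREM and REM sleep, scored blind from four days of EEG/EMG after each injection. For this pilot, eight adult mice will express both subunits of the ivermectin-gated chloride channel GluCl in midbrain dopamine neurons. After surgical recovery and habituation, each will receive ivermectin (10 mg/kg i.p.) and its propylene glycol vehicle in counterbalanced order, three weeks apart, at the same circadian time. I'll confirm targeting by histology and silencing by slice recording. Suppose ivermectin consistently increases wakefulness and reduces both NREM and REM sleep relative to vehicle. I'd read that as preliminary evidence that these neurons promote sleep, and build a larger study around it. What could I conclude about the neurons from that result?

Let's see what else could produce that result. Counterbalancing handles order, injection time is matched, and scoring is blind. Ivermectin lingers for days, but three weeks should allow washout, and carryover would tend to shrink the difference. The propylene glycol is in both injections.

Would opening a chloride channel really silence these cells? Dopamine neurons extrude chloride relatively weakly, so it's a fair question, but your slice recordings address it, provided they leave internal chloride undisturbed, as cell-attached recording does.

Then there's the ivermectin itself. The method relies on a dose that opens GluCl while leaving the rest of the animal effectively alone. Yet ivermectin also acts on native targets, including GABA-A and glycine receptors. The blood-brain barrier pumps much of it out, but some must get in for your experiment to work, and 10 mg/kg is a substantial dose. A mouse could look normal and still show altered sleep over four days of EEG. Even peripheral discomfort could keep it awake.

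Could we argue that a drug enhancing inhibition should sedate, so extra wakefulness must come from GluCl? I don't think so, because the direction depends on which circuits are affected. And all eight mice express the channel, so silencing always comes with drug exposure everywhere else. Perfect histology and convincing slices wouldn't separate the two. Since many midbrain dopamine neurons promote arousal, more waking after silencing would particularly need that separation.

So you could conclude that ivermectin increases wakefulness in these mice, but you couldn't yet attribute that to the neurons. Before building the larger study, I'd run mice with matched surgery and no functional GluCl through the same crossover. If the ivermectin-minus-vehicle effect is clearly larger in the GluCl mice, you have your preliminary evidence that these neurons promote sleep.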